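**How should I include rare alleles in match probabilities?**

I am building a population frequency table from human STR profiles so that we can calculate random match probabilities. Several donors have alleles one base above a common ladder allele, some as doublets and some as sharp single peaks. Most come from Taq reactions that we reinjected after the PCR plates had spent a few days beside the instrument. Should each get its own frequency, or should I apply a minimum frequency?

**Best answer:** Reamplify those donors and inject immediately before counting anything. Taq remains active after A-tailing and may add one more untemplated base, even under refrigeration. Eventually the longer product can take over, creating false rare alleles that make matches look too convincing. Kits vary, so let the fresh sizes decide which alleles enter your table. In future, put product at −20°C right after cycling, or add three volumes of formamide or EDTA to about 3 mM. Don't attack the doublets with more polymerase or longer extension, since both favor the extra base.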